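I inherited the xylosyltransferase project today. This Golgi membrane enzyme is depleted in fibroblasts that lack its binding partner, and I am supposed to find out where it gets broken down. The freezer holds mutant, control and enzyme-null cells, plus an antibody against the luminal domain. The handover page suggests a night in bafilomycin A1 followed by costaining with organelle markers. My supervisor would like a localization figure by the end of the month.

What would I conclude if that night produced a bright Golgi? Very little, because the drug disturbs Golgi acidity too and seems able to stop cargo leaving. That doesn't happen equally in every line, but I couldn't rule out lysosomal disposal.

My antibody is another worry, since lysosomes may digest its epitope. I'll tag the endogenous cytosolic tail so that I can look for leftover stubs on long exposures of uncut blots.

The main figure should come from lysosomes that have never seen bafilomycin. I'll give mutants and controls a day of dextran-coated magnetite and a day of chase, homogenize without detergent, spin out nuclei and use a magnetic column. Half the dishes will get E64d, leupeptin and pepstatin A throughout that last day. Without this comparison, I could confuse rapid digestion with failure to arrive.

After checking Golgi and endoplasmic reticulum contamination, I'll compare enzyme and stubs per unit of LAMP1. A mutant excess in either set favors delivery, while blank lanes prove nothing. I'll stain matching coverslips, using the null cells for background.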